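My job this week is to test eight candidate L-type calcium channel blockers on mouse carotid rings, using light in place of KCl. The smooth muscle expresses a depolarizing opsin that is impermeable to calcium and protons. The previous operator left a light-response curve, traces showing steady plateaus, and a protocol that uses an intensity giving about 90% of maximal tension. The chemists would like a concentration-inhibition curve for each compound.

Light-evoked tension reports L-type block only to the extent that the calcium driving it comes through L-type channels. With ChR2(H134R), that condition fails in bright light, when the opsin apparently admits enough calcium to contract the vessel despite full block. Its proton conductance can also leave the cells alkaline. With that opsin, I would need light-response curves with and without nifedipine to find a suitably dim setting.

Our opsin passes neither ion. Turning up the light cannot send calcium or protons through it, so it serves as a depolarizing stimulus, much as KCl does. I have no reason to give up the large signal, and I will keep the inherited intensity.

I will let each ring reach its plateau, add compound cumulatively, and fit inhibition against concentration, correcting for drift with time-matched vehicle rings. Nifedipine will be the ordinary positive control. I will also check that the candidates tolerate the illumination. Since relaxation can arise at other targets, promising compounds will go on to calcium current recordings.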